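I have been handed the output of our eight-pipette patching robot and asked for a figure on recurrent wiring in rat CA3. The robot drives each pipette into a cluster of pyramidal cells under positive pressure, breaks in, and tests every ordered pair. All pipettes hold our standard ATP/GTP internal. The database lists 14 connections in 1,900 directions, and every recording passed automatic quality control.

Quality control starts too late to reassure me. Eight pipettes have already leaked nucleotides into that cluster, which may suppress transmission, so circuits connected at 4–5% could read below 1%. The mechanism is unproven, and I need a direct check. I will alternate standard and ATP/GTP-free solutions across matched slices, collect about 500 directions each, and compare connections per direction, with intervals clustered by animal. A higher rate without nucleotides would indicate masking. Until then, my figure says "detection rate", names the solution, and makes no claim of sparse wiring.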